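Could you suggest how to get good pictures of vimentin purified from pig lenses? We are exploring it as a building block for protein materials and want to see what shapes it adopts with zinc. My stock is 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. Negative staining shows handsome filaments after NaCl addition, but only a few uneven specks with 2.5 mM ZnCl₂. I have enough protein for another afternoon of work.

Most people would load more protein or fix it harder and make new grids. Yet even fixed zinc samples can look nearly empty when the reaction contains huge bundles, which probably never stick or are removed with the washes.

Spend the afternoon at a light microscope with differential interference contrast. Combine 5 µL of stock and 5 µL of 5 mM ZnCl₂ directly on a slide, lower a coverslip, and wait roughly 15 minutes at room temperature without letting it dry. View that same drop, unrinsed, scanning broadly for thick fibres. Try lower zinc concentrations too, because the best evidence comes from hamster vimentin and your lens preparation may differ.

Prepare zinc-only and protein-only slides to expose precipitates or existing clumps. A 150 mM NaCl slide will probably look bare, since those thin filaments need electron microscopy. If fibres appear, repeat with FITC-labelled and unlabelled vimentin at 1:4 and check that they fluoresce.

For your materials work, remember that glass and mixing may affect bundle shape, and these pictures cannot reveal internal packing.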